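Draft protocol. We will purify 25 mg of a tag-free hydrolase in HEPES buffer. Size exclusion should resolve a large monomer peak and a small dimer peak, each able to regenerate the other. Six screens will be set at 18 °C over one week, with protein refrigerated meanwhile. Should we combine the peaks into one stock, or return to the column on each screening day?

Comments. The material will wait for days while able to change form. Such samples lose their starting composition, even in the cold. Similarly, a truncated protein can decay during a chilled binding assay, possibly through the proteasome, and be mistaken for a poor binder.

Here the first trace may understate the obtainable dimer, and a combined stock could hide a crystallizable species. Return to the column. A minor dimer can become dominant within days, and sometimes only one species crystallizes, and only when fresh, though the evidence is limited to one protein.

1. Reserve a third to a half at 4 °C, at several mg/mL.
2. Separate the rest, omit the valley, screen each pool immediately and flash-freeze leftovers.
3. Check the reserve daily for at least three days, stopping if aggregates grow.
4. When its dimer fraction levels off, separate it and immediately give both species identical screens.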